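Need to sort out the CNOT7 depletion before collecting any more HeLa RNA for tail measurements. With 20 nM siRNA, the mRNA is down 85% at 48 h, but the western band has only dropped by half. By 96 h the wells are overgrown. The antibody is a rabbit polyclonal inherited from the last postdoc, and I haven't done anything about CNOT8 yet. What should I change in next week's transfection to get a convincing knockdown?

The protein probably needs longer to turn over, so transfect twice and split in between. Reverse transfect at 20 nM, split about 1:4 at 48 h, transfect again and harvest at 96 h.

The polyclonal may also recognise the similarly sized CNOT8, which compensates for CNOT7 and needs depleting anyway. Run non-targeting, CNOT7, CNOT8 and double knockdowns at 10 nM per target, topping up to 20 nM with control siRNA, and check both mRNAs.

Blot alongside 100, 50, 25 and 12.5% control lysate, aiming for at least 80% loss. If the band only disappears in the double, suspect cross-reaction. If it persists everywhere, switch to a knockout-validated antibody before trying another siRNA. Freeze parallel wells in TRIzol so a successful test also supplies your RNA.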